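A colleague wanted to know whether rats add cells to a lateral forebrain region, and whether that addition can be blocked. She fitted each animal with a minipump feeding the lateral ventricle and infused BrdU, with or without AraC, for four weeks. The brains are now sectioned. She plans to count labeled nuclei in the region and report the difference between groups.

Her counts may be nearly empty even in controls. Ventricular BrdU and AraC act mainly on progenitors beside the ventricles and appear to miss lateral regions, even over four weeks. The evidence is only qualitative, so she should check her region directly. She should inject new rats with BrdU intraperitoneally, pump only AraC or vehicle, and count both her target and a periventricular region. For each, knockdown is 1 − (mean AraC count ÷ mean vehicle count). If only periventricular counts fall, she needs separately validated local infusion or another target.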